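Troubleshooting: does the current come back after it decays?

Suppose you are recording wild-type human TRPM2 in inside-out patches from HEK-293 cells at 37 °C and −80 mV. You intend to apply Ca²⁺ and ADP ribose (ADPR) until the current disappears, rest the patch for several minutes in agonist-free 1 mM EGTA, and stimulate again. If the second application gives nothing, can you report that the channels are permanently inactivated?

Not yet. A bath with 1 mM EGTA still holds about 1 nM free Ca²⁺, and human TRPM2 stays inactivated in it for minutes. Part of the current can nevertheless return in 10 mM CDTA, a stronger chelator estimated to leave low picomolar Ca²⁺. The evidence is slim and the amount unquantified, so check it in your own patches. The likely explanation is that inactivated channels hold Ca²⁺ too tightly for EGTA to unload them, although CDTA could also act by removing Zn²⁺ or Mg²⁺.

1. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath solutions to maintain PIP₂ and block endogenous currents.
2. Inactivate the channels with about 110 µM Ca²⁺ and 32 µM ADPR.
3. Make the essential change by washing in 10 mM CDTA without added Ca²⁺, Mg²⁺ or ADPR. Omitting ADPR roughly doubles the recovery rate of zebrafish TRPM2, but that benefit is not established for human channels.
4. On separate inactivated patches, give equally long washes of 1 mM EGTA and of 10 mM CDTA loaded to about 1 nM free Ca²⁺, both without Mg²⁺ or ADPR. Test all patches by briefly reapplying the agonists.
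5. Once a wash works, try durations from ten seconds to several minutes. Use few test pulses, because each 1–2 s pulse can inactivate a substantial fraction of recovered channels and understate recovery. This may or may not yield a reliable time constant and plateau.

Do not treat recovered channels as normal, since they appear to inactivate much faster than before. At physiological Ca²⁺, "irreversible" remains the right description in patches.

Let the three washes decide your protocol. If Mg²⁺-free EGTA restores current, drop CDTA. If loaded CDTA works but EGTA does not, suspect another action of CDTA and stop choosing chelators by calculated Ca²⁺ alone. If only plain CDTA works, keep it and adopt Ca²⁺ trapping as your working explanation.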